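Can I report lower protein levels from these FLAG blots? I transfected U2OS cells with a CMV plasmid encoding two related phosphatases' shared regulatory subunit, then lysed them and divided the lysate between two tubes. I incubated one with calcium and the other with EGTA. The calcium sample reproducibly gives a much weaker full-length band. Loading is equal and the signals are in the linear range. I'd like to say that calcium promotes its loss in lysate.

Yes, you can. A plasmid becomes a suspect when you compare different coding sequences, because it may limit one much more than another. That calls for testing both in a second vector with a different 5′ untranslated region. Your tubes came from a single lysate, so they began with the same protein at the same concentration, after expression had finished. Recloning is unnecessary.

Normalize FLAG to loading, calculate calcium/EGTA for each independent lysate, and report that ratio with its uncertainty as calcium-dependent loss of the full-length band.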